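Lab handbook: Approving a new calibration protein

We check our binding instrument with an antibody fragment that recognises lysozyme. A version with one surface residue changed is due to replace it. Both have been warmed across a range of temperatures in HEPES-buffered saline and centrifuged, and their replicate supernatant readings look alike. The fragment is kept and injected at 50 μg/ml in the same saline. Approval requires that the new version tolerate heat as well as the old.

Most people would first compare the existing curves, and here that is right.

1. Confirm the intended medium. Buffer tests can conceal weaknesses that emerge in crowded surroundings such as cytoplasm, but this fragment stays in dilute saline, so a parallel Ficoll series is unnecessary.
2. Divide each reading by its unheated control, because starting amounts vary.
3. Fit both midpoints and give their difference with a confidence interval, since noisy curves can look alike.
4. Approve the fragment for this saline if the interval rules out an unacceptable loss.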